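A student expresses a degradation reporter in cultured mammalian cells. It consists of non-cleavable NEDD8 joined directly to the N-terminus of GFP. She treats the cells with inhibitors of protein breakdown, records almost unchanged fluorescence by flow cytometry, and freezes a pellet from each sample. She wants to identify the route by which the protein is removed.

**Can she rule out the inhibited pathways?**
No. This direct fusion barely fluoresces in mammalian cells, so most accumulation goes unseen. She should blot her pellets for GFP.

**What should she change?**
She should separate the domains with an eight-residue spacer, which can restore brightness without sacrificing fast turnover.

**How will she know it worked?**
The fix is not widely tested, so she should force accumulation in her own cells by inhibiting ubiquitin E1. Fluorescence gained divided by band intensity gained should approach that of a known fluorescent, destabilized GFP on the same blot.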